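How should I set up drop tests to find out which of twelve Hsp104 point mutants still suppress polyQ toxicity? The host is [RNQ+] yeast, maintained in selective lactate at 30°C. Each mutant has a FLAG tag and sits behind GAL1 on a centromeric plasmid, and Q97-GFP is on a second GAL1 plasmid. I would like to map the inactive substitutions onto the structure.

Best answer: Start from the fact that one switch turns on both the damage and the defence. Whenever those begin together, a defence that needs time can be overrun even though it works, so the assay confuses slow with inactive.

Your damage is quick, since strongly expressed Q97 aggregates in nearly all expressing cells within six hours. Spotted straight from lactate onto galactose, even wild-type Hsp104 can give just a few colonies. You could end up marking dispensable residues as essential.

In this system, an overnight galactose preculture turns that sparse growth into uniform rescue, while inactive constructs still fail. The probable reason is that cells gradually lose their Rnq1 prion seeds and the protected ones grow out.

Transform everything freshly from one stock, including wild-type Hsp104 and empty vector. Move part of each lactate culture into selective 2% galactose overnight, leaving the rest in lactate. Equalize densities and spot tenfold dilutions of both sets on selective galactose and glucose. Classify the mutants mainly by whether the preinduced spots grow evenly beyond the identically treated vector. On the direct plates, count the isolated colonies too, because colonies that recur with a mutant and not with the vector are evidence that it suppresses. Before mapping, check rescuing mutants in an independent assay such as thermotolerance in an hsp104 deletion strain, since inactive, dominant-negative Hsp104 can also rescue by curing [RNQ+].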